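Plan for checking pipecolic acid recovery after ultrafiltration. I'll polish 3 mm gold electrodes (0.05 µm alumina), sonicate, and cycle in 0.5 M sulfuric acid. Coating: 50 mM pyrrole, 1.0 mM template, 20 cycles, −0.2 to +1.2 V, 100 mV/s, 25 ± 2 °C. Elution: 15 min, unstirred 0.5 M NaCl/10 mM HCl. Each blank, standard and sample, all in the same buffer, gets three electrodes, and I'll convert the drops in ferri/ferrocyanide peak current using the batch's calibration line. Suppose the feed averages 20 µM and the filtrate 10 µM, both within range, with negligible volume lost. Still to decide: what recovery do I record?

Recovery is the amount in the filtrate divided by the amount fed. With essentially the whole volume collected, this reduces to the ratio of concentrations, provided that the sensor reads both solutions alike.

At the filter, pipecolic acid can pass through, adsorb to the device, or stay with something retained. It is a stable, nonvolatile zwitterion of about 129 Da, so decomposition, evaporation and size rejection are all unlikely. Losing half is more than expected for such a molecule, but anything left in the device is a real loss and belongs in the recovery figure.

At the electrode, the template is a second source of pipecolic acid, and a short, unstirred elution may leave some behind. The sweep to +1.2 V will also partly overoxidise the film. Both affect baseline and sensitivity, but blanks, standards and samples have their own identically prepared electrodes, so the batch calibration absorbs these effects. Neither should create a twofold difference between feed and filtrate, and separate electrodes prevent carryover.

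The remaining question is whether the filter removes something else that suppresses the probe current. Protein in the feed could do that, inflating the feed reading and understating recovery. It would have to supply half the apparent feed concentration to disguise complete passage. However, the samples are described as being in the same buffer as the standards, with no such component indicated, so there is no basis for a correction.

Record 50% recovery, calculated as 10 µM divided by 20 µM at equal volumes. The result does not show where the other half went. If that matters, rinsing the membrane and device and assaying the rinse in matched buffer would help close the balance.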